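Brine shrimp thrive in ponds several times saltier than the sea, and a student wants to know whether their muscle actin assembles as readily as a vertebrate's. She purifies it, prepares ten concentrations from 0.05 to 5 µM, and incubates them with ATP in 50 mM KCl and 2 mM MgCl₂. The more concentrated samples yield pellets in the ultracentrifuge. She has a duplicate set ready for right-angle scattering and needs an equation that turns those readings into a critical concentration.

Most people would read the samples as they are and find the bend in intensity versus concentration, and that is correct here. A crowding agent becomes relevant when a haloarchaeal actin in molar salt pellets without scattering detectably. This is conventional muscle actin in 50 mM KCl, where filaments scatter readily, whatever the animal's habitat.

The equation follows from subunit exchange. Filaments gain subunits at a rate k₊c, where c is free monomer, and lose them at a rate k₋. Net growth stops when c = k₋/k₊, which defines the critical concentration Cc.

If total actin C is below Cc, essentially no polymer persists. Above it, monomer remains at Cc and the excess assembles, so polymer concentration is P = max(0, C − Cc).

Long, thin filaments scatter approximately in proportion to their total mass. With proportionality constant m and a small baseline b, intensity is therefore

I = b + m·max(0, C − Cc).

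She should wait for stable readings, subtract the buffer blank and fit b, m and Cc, adding lower concentrations if too few points precede the bend.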